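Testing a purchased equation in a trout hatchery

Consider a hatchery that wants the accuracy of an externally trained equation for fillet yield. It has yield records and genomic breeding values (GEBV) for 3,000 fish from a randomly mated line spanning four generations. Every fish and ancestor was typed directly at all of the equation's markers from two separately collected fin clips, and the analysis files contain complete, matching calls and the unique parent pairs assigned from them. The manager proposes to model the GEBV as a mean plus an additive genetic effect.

A quick correlation between GEBV and measured yield would understate accuracy, because yield includes environmental variation. The quantity needed is the genetic correlation, obtained by analysing the two together.

Before fitting that model, consider whether the GEBV needs a residual. It does when imputed genotypes, misidentified samples or faulty parent records introduce variation that does not follow the pedigree. Its residual variance should then be estimated, together with the residual covariance if animals have both observations. In this hatchery, however, every marker was read directly and confirmed from a second sample, and parentage comes from those calls. The GEBV is a sum of alleles passed down a verified pedigree, so the manager's model is appropriate.

1. Exclude records from any fish used to train the equation, and build the relationship matrix A from all four generations.
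2. Write GEBV = mean + g, where g is its additive genetic effect. If the software requires a residual variance, fix it at a tiny positive value. Omit the residual covariance.
3. Write yield = fixed effects + a + residual, where a is the additive genetic effect for yield. Include relevant effects such as sex, harvest age and rearing group. Estimate this residual variance, since feeding and filleting still vary among fish.
4. Fit both equations by REML with genetic covariance G ⊗ A. Here G is an unstructured 2 × 2 matrix containing var(a), var(g) and cov(a,g). Start from single-trait variances and a small covariance, and confirm convergence.
5. Calculate accuracy as cov(a,g)/√[var(a) × var(g)].
6. Report the estimate with its standard error, stating that GEBV heritability was taken as one and describing how genotypes and parentage were established.

The estimate needs no allowance for genotype noise. Its sampling error may still be considerable with a few thousand yield records, so the hatchery should weigh the standard error when deciding whether to select on the equation.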